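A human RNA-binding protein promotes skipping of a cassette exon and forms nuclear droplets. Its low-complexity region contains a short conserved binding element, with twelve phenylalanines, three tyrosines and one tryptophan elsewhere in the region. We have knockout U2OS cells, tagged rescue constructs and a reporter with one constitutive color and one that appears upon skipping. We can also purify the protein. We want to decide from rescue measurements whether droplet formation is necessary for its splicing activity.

Begin with what produces the signal. Skipping depends on protein abundance, on contacts made by particular residues, and possibly on condensation. As a simple illustration, write activity relative to wild type at equal abundance as A = M × C. Here M is the fraction remaining after direct effects of the mutation, and C is the fraction remaining after loss of condensation.

A low A cannot reveal which factor fell. If neither factor exceeds one, however, an A near one requires both to be near one. We therefore want a noncondensing mutant that disturbs as little else as possible.

Replacing every aromatic outside the binding element works against this. In TDP43, two tryptophans flanking the conserved helix support skipping although droplets form without them, so removing them lowers M. Changing only phenylalanines to serine blocks condensation while leaving A near one. The procedure follows from this reasoning.

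1. Count aromatic types outside the binding element, and replace the commonest with serine, here the twelve phenylalanines. Widen the change only if condensation persists. The dispensable type must be established for each protein.
2. Mutate the tyrosines and the tryptophan separately. Lost activity with intact droplets suggests another role.
3. Compare condensation at matched nuclear concentrations. If foci are too small, screen with a fluorescent protein replacing the RNA-binding domains.
4. Confirm with purified full-length protein, with and without RNA, through and above its physiological concentration.
5. Divide skipping fluorescence by constitutive fluorescence in each cell, and plot this against tag abundance. Calibrate with wild type, a disordered-domain deletion and an RNA-binding deletion.
6. Test endogenous exons in stable lines at near-physiological expression, because their sensitivity may differ from the reporter's.

One active, noncondensing variant argues against necessity, whatever broader mutants do. It leaves open submicroscopic assemblies, modest efficiency effects and roles in other cell types.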